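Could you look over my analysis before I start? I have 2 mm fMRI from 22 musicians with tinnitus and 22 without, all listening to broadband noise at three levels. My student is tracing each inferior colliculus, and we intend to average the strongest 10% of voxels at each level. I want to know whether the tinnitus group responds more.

Add a common template outline first, and keep your student blind to group. An increase obtained your way can disappear with a template and fixed voxels. Limited evidence suggests the outline matters most and can affect patients disproportionately.

Cross both outlines with both top-10% rules: per-level t-statistics and one all-level F-test. Estimate the group difference and confidence interval in all four versions, then compare traced-minus-template amplitudes between groups. Report an increase firmly only if its direction and approximate size persist across outlines. Otherwise call it method-dependent, since neither outline is proven better.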